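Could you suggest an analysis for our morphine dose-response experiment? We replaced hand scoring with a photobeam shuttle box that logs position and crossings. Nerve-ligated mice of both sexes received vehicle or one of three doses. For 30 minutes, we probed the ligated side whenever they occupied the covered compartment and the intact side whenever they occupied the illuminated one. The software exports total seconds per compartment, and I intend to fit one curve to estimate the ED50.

Go back to the timestamped beam records first. Your curve assumes that undrugged animals of both sexes develop avoidance, but females can fail to do so under settings that work for males. Exported totals may conceal this because they blend initial preference with learning.

1. Compute the percentage of each five-minute interval spent in the illuminated compartment, and plot every mouse by sex and dose.
2. Score each mouse as interval six minus interval one.
3. Inspect the vehicle scores for each sex, including the mean, confidence interval and number above zero. Look for a climb against an overall preference for cover.
4. If either sex lacks that climb, present its data as inconclusive and estimate no ED50 for it. Including it would compress the combined curve.
5. For a sex that learns, estimate each dose's difference from vehicle with a confidence interval. Share a curve only if both sexes learn and respond similarly.

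Examine crossings too, since morphine alters locomotion, though crossings also track time in light. Withdrawal thresholds will help show whether sensory analgesia could explain reduced avoidance.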